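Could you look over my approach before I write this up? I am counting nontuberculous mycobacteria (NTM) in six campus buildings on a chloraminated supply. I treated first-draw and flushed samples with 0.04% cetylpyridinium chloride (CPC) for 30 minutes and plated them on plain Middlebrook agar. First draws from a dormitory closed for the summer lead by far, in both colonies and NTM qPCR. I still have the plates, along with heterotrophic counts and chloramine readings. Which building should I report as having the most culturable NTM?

Hold the ranking until you have identified colonies. CPC only thins out competitors, and in stagnant, bacteria-rich water enough can survive to dominate antibiotic-free agar. Your dormitory colonies could be under 10% NTM while cleaner taps reach 75% or more. Stagnation can raise NTM and competitors together, so matching qPCR settles nothing.

1. Check the heterotrophic counts, your better warning. Thousands of CFU/mL are suspicious, though no cutoff is validated.
2. Randomly pick at least 10% of each sample's colonies, and more where NTM prove scarce.
3. Run MALDI-TOF with bead-beating extraction, a mycobacterial library and a mycobacterial positive control. Stain unidentified isolates for acid-fastness or sequence them, and list failed subcultures separately.
4. Calculate adjusted CFU/L = presumptive CFU/L × (NTM isolates ÷ isolates analyzed), using each sample's own fraction.
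5. Rank again, showing both counts and the number analyzed.

If the dormitory falls while its qPCR stays high, report both and flag the culture as compromised. Overgrowth and CPC can suppress recovery, so NTM could still be plentiful there.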